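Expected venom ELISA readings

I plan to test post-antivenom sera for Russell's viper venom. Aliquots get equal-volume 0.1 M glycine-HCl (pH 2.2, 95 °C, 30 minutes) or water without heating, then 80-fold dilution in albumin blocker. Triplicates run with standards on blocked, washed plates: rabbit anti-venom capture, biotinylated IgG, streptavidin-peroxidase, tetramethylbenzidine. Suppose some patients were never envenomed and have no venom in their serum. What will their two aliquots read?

Serum from a patient who was never envenomed contains ordinary serum proteins and antivenom, usually equine antibody or its fragments. To generate colour, something in that mixture must hold biotinylated IgG or peroxidase on the plate through the washes.

In the water aliquot, the antivenom stays folded but has no venom to bind. On reaching the well, it meets rabbit antibodies that are also directed against venom, so it has no specific reason to attach and is washed away. A patient's heterophile antibodies or rheumatoid factor could bridge the capture and detection antibodies. That would require an unusually strong reactivity to persist through an overall dilution of about 160-fold, making it a possible isolated outlier rather than the expected result.

In the treated aliquot, the antibodies begin to loosen in acid, then unfold and partly aggregate during the 30 minutes of heating. Most do not recover on cooling, so any bridging activity should fall. Unfolding creates no venom epitopes, although it exposes sticky surfaces. To produce a false positive, these aggregates would have to adhere to a blocked plate in competition with excess albumin, survive washing and then retain the detection reagents. A slight background shift is plausible, but a substantial signal is unlikely.

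The acid travels with the sample and could in principle disturb the capture layer. However, glycine falls from 50 mM in the mixture to about 0.6 mM after dilution, which ordinary buffered diluent easily absorbs. The capture antibody therefore experiences neither the heat nor appreciable acidity.

Both aliquots should read at or near the assay blank, below the detection limit, with no meaningful increase after treatment. Identically treated venom-free serum is the appropriate basis for the cutoff. The treatment can uncover bound venom, but these patients have none to release.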